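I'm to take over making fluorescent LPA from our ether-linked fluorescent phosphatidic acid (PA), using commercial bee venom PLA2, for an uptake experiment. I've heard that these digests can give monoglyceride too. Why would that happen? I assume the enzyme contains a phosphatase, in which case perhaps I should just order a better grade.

What is known is that this digest can contain a product that migrates as monoglyceride. The amount isn't established, and my phosphatase idea is only one possible explanation. An impurity in the PA, or its breakdown, could also account for it. Purer enzyme, less enzyme or a shorter incubation would be sensible first attempts, but none is a proven cure.

Adding a 32P tracer wouldn't help me see a lipid with no phosphate. I need matched incubations with and without enzyme, run side by side in hexane/diethyl ether/acetic acid at about 60:40:1 and stained with primuline. I'll include a monoglyceride standard at the lowest level that would affect uptake measurements, making sure it shows and raising the ether if it doesn't clear the origin. I'll also measure the isolated LPA by phosphate assay, since PA disappearance could exaggerate my yield.

If both lanes have the spot, I'll look into the substrate and handling before buying anything. If neither has it, I'll carry on. If only the digest does, I'll purify by preparative TLC and restain the product.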